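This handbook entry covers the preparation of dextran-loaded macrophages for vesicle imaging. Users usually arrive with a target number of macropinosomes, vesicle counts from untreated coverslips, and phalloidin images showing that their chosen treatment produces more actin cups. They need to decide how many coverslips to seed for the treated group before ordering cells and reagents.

1. Divide the target vesicle count by the untreated yield per coverslip, and seed that many for each group. Keep cell source, density and imaged area matched, because baselines transfer poorly.

2. Leave the phalloidin fold change out of this calculation. Cups are intermediates, and they also accumulate when closure stalls. Intact Hydra provides a warning: 50 µM gadolinium chloride strongly enriches cups, yet a 20-minute dextran pulse reveals no detectable rise in filled macropinosomes. This rests on little data and does not predict your treatment, which may raise both.

3. Run a cargo pilot before seeding fewer. Pulse both groups together, wash, and count retained dextran vesicles, since these report completed engulfment. Use at least three independent preparations and nest coverslips within them, because coverslips from one preparation share variation.

4. Count vesicles in the first treated batch, while a shortfall can still be corrected.

5. If cups rise alone, film actin with dextran and score the fraction of cups that leave filled vesicles. Include a pH-insensitive dextran, because poorly acidified vesicles can escape detection with pHrodo.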